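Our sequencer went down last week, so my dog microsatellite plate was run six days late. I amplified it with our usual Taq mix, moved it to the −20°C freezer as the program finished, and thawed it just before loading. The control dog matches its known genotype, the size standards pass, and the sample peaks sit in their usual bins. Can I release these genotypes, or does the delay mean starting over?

You can release them after your normal review. Delays cause trouble when finished reactions sit unquenched in a refrigerator or at room temperature, where Taq can add a second untemplated base and make alleles read one base long. Your plate was frozen from the end of cycling until loading, which prevents that over a wait like this.

Call the alleles with your existing bins, apply your standard peak height and stutter thresholds, and check the negative control as always. The six days give you no reason to reamplify or adjust any sizes.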